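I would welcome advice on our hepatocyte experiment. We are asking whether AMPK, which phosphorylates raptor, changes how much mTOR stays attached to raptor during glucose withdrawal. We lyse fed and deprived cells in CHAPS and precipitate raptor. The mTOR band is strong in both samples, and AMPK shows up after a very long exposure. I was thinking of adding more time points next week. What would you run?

That very long exposure catches my eye, because it hints that little of your raptor carries AMPK. If so, those few complexes could lose most of their mTOR without visibly changing a raptor pulldown at any time point.

Immunoprecipitate total AMPK instead, from milligrams of fed and deprived lysate, with an IgG control. Probe for AMPK, raptor and mTOR. Less mTOR per raptor, with constant raptor per AMPK, would show that the kinase-associated complexes differ in makeup. Proportional loss of both would show only that AMPK holds fewer of them.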